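Living material performs only as well as its supplies allow, and an overlooked gap in those supplies is easily recorded as a biological limit.

Retinal pigment cells moved into plain buffer, for instance, seem indifferent to red light. Given pyruvate, they respond with a higher nitric oxide signal, and given succinate, a lower one, possibly because those fuels enter respiration at different points.

Similarly, drugs that repair the commonest cystic fibrosis channel defect look weaker when the recording bath omits phosphate, which probably helps the repaired channel open. Normal channels are unaffected, so controls give no warning. Both measurements depend on a solution chosen as mere background.

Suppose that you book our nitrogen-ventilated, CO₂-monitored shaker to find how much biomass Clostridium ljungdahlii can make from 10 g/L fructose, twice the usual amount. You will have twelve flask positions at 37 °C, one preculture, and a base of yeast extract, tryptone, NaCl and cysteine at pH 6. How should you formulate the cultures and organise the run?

You are raising demand without raising the background supply. Whichever supporting nutrient is exhausted first will then decide the answer. Your base corresponds to those buffers, but since fuel is abundant, the missing phosphate is the closer match. Yield will read low, and you might wrongly infer inhibition by sugar or acid.

This medium, YTF, is already iron-limited at 5 g/L fructose, although cultures reliably finish the sugar. At that level, 20 µM added iron(II) halves the batch time and raises OD from about 1.2 to 2.

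Budget roughly 5 µmol iron per gram of fructose, and subtract about 5 µM for the base. That suggests adding 45 µM, or 12.5 mg/L iron(II) sulfate heptahydrate. Because this extrapolates from limited evidence, run 0, 20, 45 and 60 µM in triplicate. Report biomass at a dose where the CO₂ rate rises until fructose is exhausted. If a plateau persists with sugar remaining at every dose, test other nutrients, followed by pH and product inhibition.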